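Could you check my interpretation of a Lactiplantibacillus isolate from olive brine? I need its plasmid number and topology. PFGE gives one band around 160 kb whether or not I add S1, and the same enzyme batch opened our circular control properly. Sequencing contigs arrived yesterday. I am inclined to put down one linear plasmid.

Put down "at least one" for now. Even with working S1, a circle near 160 kb could remain in the untreated well and land on your visible band after digestion.

Design replicon-specific probes from the contigs that do not join the chromosome, and blot both lanes with their wells attached. A retained circle reveals itself by shifting from well to band.

Signal at 160 kb in both lanes still leaves topology open, because certain circles band untreated. Use a single cutter well away from the putative ends. Circles yield one full-length fragment, and linear plasmids yield two shorter ones.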